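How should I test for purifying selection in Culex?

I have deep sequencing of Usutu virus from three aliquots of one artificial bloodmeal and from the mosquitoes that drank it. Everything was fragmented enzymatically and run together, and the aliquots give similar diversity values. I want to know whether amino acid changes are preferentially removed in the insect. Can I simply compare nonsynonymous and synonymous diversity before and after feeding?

First compare all twelve substitution types between meal and mosquitoes, keeping G>U separate from C>A. For each X>Y, divide Y bases at consensus X sites by total depth there. Blood may oxidize guanine, creating rare G>U calls that are often nonsynonymous, so their disappearance mimics selection. Enzymatic fragmentation cannot prevent this, and aliquots can share it. If only the meal shows an excess, sequence your stock as the baseline, or exclude G>U in the affected frequency range from every sample. Evidence for this artifact is limited, so let your spectra decide.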